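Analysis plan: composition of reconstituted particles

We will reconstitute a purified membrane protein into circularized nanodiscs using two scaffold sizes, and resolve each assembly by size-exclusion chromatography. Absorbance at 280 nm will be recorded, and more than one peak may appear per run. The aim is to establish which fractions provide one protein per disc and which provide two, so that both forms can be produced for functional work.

A quick assignment from the chromatogram could exchange the one-copy and two-copy labels. For refolded human VDAC1 assembled with cMSP1D1 and 3:1 DMPC:DMPG at 1:6:80, two-copy discs elute after one-copy discs on Superdex 200 in 100 mM NaCl. They also roughly co-elute with the predominantly one-copy discs made with the smaller cMSP1D1ΔH5. How far this extends to other proteins, scaffolds or conditions remains open, so we will presume no order and proceed as follows.

1. We will collect narrow fractions and pool each peak separately, omitting overlaps. Pools will be named by scaffold and elution volume only. Material at the void will be set aside as aggregate.

2. We will remove empty discs, for example through an affinity tag present only on the membrane protein. Their scaffold would otherwise lower the apparent copy number.

3. We will run each pool on SDS-PAGE alongside known amounts of membrane protein and scaffold, and convert band intensities to moles using each protein's own standards.

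4. We will calculate average copies per disc as 2 × (moles of protein ÷ moles of scaffold), since each disc has two scaffolds. Ratios of 0.5 and 1 correspond to averages of one and two copies. A later peak with about twice the ratio of an earlier one will provisionally indicate reversed order.

5. We will count copies in every disc pool by single-particle cryo-EM. This is the deciding measurement, because a gel average can conceal a mixture. About 7 Å suffices to distinguish one VDAC1 barrel from two, and will be our initial target.

6. We will repeat these measurements for the second scaffold, even where its peaks coincide with those of the first.

Production fractions will be chosen once the counts are available. Wherever elution order and the count disagree, we will pool according to the count.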